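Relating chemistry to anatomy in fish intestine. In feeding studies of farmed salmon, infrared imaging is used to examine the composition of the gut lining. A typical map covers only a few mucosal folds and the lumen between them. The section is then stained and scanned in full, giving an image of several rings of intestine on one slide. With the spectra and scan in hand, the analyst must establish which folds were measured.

A quick match may put the map on the rim of the wrong ring, with measured mucosa lying over bare slide. This happens when clustered images are aligned by mutual information (MI) alone. MI rewards any predictable pairing of labels, including tissue with glass, and the true correspondence between chemistry and color may be weak. A separate background class does not cure this. The score must also prefer background that meets background.

Begin by assigning label 0 to the empty pixels of each image. For the map, threshold integrated absorbance before scattering correction, which would make the lumen appear to absorb. For the scan, estimate the glass color, subtract it in optical density space, and select near-white pixels. Bring the images to equal pixel size and divide their foregrounds by k-means, starting with eight spectral and ten stain clusters.

At every candidate position, calculate MI from the joint frequencies of all labels, including 0. Let b denote the proportion of pixels empty in both images and m the proportion empty in exactly one. Select the position with the greatest restricted mutual information:

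RMI = MI + m·log(1−α) + b·log(1 + αm/b).

All logarithms share one base, and the final term is zero when b = 0. The starting value α = 0.25 costs at most about 0.42m bits. Small masking errors are therefore tolerated, and tissue clusters remain free to pair in any way.

When rotation or scaling makes a full search impractical, evaluate a coarse grid of transformations and repeatedly halve the spacing near high scores, without altering the images. Registering the map against itself gives a peak whose width sets each parameter's initial spacing.

Performance on fish tissue is not established, so verify that the folds' internal structures coincide, m is small, and the position withstands changes in α and cluster counts. Where spectral background cannot be identified, the penalty only steers away from glass, and fields containing lumen need particular care. Serial sections and nonlinear distortion are untested.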